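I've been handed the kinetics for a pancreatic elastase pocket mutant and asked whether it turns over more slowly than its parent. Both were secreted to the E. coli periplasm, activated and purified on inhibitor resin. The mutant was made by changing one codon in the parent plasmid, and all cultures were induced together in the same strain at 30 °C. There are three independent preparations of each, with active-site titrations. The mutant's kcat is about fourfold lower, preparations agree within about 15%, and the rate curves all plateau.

Before I credit a fourfold change in a disulphide-rich protease to one residue, I want to know how the proteins were made. A gap of that size can appear between identical proteins when they come from differently coded genes or different expression temperatures, and inhibitor resin won't reliably erase it.

Here the plasmids differ at a single codon, and the cultures shared a strain, an induction and a temperature. There is no difference in gene background or expression conditions to compete with the mutation as an explanation. Nothing needs rebuilding.

I'll do the ordinary analysis. I'll fit v = Vmax[S]/(Km + [S]) to each preparation, since the curves level off without turning down, and divide each Vmax by its titrated site concentration. Then I'll report the mean and spread of kcat, Km and kcat/Km across the three preparations, along with the active fractions.

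A fourfold drop is far outside 15% scatter. My answer is that the substitution slows turnover on this substrate.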